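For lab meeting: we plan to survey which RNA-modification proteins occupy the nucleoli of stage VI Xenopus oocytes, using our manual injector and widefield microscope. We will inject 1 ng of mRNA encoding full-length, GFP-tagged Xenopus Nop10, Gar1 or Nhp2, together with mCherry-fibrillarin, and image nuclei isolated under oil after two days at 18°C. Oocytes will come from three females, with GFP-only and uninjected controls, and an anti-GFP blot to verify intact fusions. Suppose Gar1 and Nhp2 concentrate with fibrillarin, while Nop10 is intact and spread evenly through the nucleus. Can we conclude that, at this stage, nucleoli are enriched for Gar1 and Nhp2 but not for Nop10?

Your controls deal with several worries. The blot excludes free GFP as the source of the diffuse signal, and three females guard against an odd batch. Widefield haze reduces contrast, but these nucleoli are several micrometers across, and you would see Gar1 and Nhp2 enrichment with the same optics. Co-injected fibrillarin could perturb nucleoli, though it is present in every comparison.

The harder issue is whether the three fusions report equally well on their endogenous counterparts. Nop10 has only about 64 residues, so GFP is more than three times its size, and much of its surface contacts dyskerin and Nhp2. A tag could easily block assembly while leaving a perfectly intact band. The proteins also have different ways of reaching nucleoli. Gar1 has glycine- and arginine-rich tails that can favor nucleolar partitioning, and Nhp2 has an RNA-binding fold, so either might accumulate without joining an H/ACA particle. Nop10 probably depends much more on assembly. Even a functional fusion must compete with the oocyte's stockpile for dyskerin, and unassembled excess could mask a small bound pool. Neither GFP alone nor the two successful fusions tests these possibilities.

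Your proposed reading also sits badly with the biochemistry. Nop10 bridges Nhp2 to dyskerin in the core particle. If endogenous Gar1 and Nhp2 are in nucleoli as parts of working H/ACA particles, Nop10 should be there too, so an even GFP signal points first to a failure of the reporter.

So no, you could conclude only that this Nop10 fusion is not visibly enriched, and extending that to the native protein carries a high risk of a false negative. Before making a claim about occupancy, stain uninjected oocytes for endogenous Nop10, using an antibody validated against the Xenopus protein. If none is available, try a small epitope tag at either terminus with less mRNA, and interpret localization only for a version that co-precipitates dyskerin.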